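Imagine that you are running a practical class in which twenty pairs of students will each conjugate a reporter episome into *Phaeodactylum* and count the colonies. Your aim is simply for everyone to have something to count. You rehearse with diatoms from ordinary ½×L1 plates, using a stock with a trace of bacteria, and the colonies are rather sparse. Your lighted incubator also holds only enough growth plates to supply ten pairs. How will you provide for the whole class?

You could give everyone half as many cells, but then you risk empty plates. Instead, put 50 mL of LB in each litre of growth agar, and grow the diatoms for four days in the light at 18°C. Expect about twice the cells and, cell for cell, about twice the exconjugants. Will you feed the bacteria too? You may, but a trace does not cancel the benefit, so just look for overgrowth before harvesting. We know this for only one strain, so rehearse with both media at equal diatom density.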